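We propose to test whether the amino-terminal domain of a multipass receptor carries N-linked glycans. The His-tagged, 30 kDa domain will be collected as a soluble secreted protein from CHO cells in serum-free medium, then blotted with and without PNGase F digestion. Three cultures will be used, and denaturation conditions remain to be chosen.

Review. Serum albumin often distorts blots of medium, but these cultures are serum-free. I also considered whether an energetic step could fabricate the evidence for a modification, as when methyl-free pyrroloiminoquinone compounds lose methyl fragments in a mass spectrometer, probably by rearranging. Heating an intact multipass protein in SDS can indeed yield a sharp aggregate that is taken for a glycoform, with the true monomer running below prediction.

That behaviour depends on the hydrophobic membrane helices. This construct is a soluble domain, for which ordinary heat denaturation works well.

Use the standard protocol. Heat for ten minutes at 100°C in 0.5% SDS with 40 mM DTT, cool, add NP-40 to 1%, and digest at 37°C for an hour. Read a downward shift as evidence of N-linked glycans.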